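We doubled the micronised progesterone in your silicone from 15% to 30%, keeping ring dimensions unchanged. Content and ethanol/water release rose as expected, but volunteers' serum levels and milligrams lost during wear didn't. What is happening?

Both loadings probably saturate the small volume of vaginal fluid, so progesterone leaves the ring only as fast as dissolved drug is removed, and extra solid mainly extends ring life. Ethanol/water removes that bottleneck, allowing roughly 1.4 times the release. Unchanged milligrams lost argues against faster metabolism.

- Compare both rings in small volumes of simulated vaginal fluid at 37°C, changed daily. Similar release supports this explanation, without proving saturation during wear.
- Check residual assay precision against unworn rings, since a large load can hide a modest difference.
- For higher exposure, return to 15% and increase surface area, or test a solubiliser if dimensions are fixed. If exposure is already adequate, try a lower loading that still lasts the wear period.
- Keep ethanol/water for batch checks. To predict delivery from it, calibrate a separate slowing factor for each loading from residual drug in worn rings.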